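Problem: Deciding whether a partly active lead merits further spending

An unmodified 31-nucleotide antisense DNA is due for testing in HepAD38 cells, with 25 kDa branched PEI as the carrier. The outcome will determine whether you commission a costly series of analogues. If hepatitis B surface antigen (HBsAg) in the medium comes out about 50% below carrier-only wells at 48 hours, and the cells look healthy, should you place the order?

Diagnosis: That reading cannot justify the expense. Even non-targeting DNA of 30–40 nucleotides roughly halves HBsAg in HepAD38 medium when complexed with branched PEI. Controls containing only PEI, only DNA or PEI with plasmid show no such loss.

Fix: Retest using X-tremeGENE 9 or One-step DNA Transfecter, which avoid the effect, and include a non-targeting oligo. If PEI is compulsory, first try a non-targeting baseline matched for length, strandedness, chemistry, dose and carrier ratio, checking it against PEI alone. Hold the order until the lead outperforms its non-targeting control.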